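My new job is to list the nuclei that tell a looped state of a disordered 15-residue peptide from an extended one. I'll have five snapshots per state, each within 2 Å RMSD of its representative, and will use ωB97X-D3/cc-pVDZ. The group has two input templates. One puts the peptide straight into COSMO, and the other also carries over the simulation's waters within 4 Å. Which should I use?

With a floppy peptide one immediately fears that each state is a jumble of unrelated shapes, but the RMSD limit covers that.

That limit says nothing about the surroundings, however, and I sample them only five times. Adding realistic detail without averaging it exchanges a consistent error for an erratic one. For a comparison this is a bad bargain, because only the consistent error subtracts away.

The second template would improve my absolute amide proton shifts, but would also stamp each snapshot with its own water pattern. Most of the distinction between looped and extended could vanish, leaving my list misleadingly short.

So I'll take the continuum-only template, deleting the waters after a PM7 relaxation inside the frozen shell. Since findings elsewhere are mixed, I'll put three residues through both templates and see whether the waters really widen the distributions. To make the list, a nucleus needs a difference in means above 3.29 times the pooled standard deviation. Atom type doesn't forecast which will pass, so all get tested. And before any DFT, I'll run PPM and UCBShift-X, which are nearly free and may well separate the states better.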